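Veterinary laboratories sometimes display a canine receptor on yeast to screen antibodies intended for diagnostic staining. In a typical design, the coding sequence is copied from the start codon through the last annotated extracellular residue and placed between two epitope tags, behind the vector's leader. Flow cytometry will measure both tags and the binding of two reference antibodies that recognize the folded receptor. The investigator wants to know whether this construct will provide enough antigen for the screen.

Expect this construct to risk weak tags and near-background antibody binding. It retains the native signal peptide, and the annotation may include hydrophobic membrane-proximal residues outside the fold. Either can impair display of the entire fusion. Omit the signal peptide, then build versions with and without any such tail, sparing structural cysteines and required epitopes. Over three inductions, divide each geometric mean signal by the trimmed construct's, and keep the version with the best binding and display. The supporting evidence covers only one receptor, so make this comparison before declaring the canine fold unsuitable for yeast.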